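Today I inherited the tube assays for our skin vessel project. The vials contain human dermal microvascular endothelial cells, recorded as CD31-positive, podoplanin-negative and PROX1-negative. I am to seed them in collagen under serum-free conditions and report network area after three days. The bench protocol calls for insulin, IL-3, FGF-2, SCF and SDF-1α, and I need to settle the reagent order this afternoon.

The standard choice is the five factors alone, and its weakness is that dermal lymphatic cells respond with cords that seem to fall apart. For them, I would include forskolin, IBMX, SB239063 and tubacin from the beginning. My cells, however, lack podoplanin and PROX1 while expressing CD31, which identifies them as blood endothelium. That is the lineage this medium supports, so I will order just the listed reagents. I will feed once the collagen sets, refeed at 48 hours, and fix at 72 to check lumens and measure area.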